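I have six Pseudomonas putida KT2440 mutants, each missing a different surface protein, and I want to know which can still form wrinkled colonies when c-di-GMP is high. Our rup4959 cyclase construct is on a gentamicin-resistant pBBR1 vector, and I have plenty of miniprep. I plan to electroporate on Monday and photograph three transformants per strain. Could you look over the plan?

Deliver it by triparental mating, using an E. coli donor and a pRK600 helper. One laboratory reported that electroporation rearranged such plasmids, at an unstated frequency, while conjugation did not. A damaged copy can still confer resistance, making a dispensable protein look necessary for wrinkling.

Score at least 50 exconjugants per strain after 48 hours at 30°C, alongside wild-type and empty-vector controls. For smooth mutants, check the recovered plasmid by digestion or sequencing, cure it, mate it back in, and score another 50. If smoothness persists, complement the deletion before crediting the gene.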